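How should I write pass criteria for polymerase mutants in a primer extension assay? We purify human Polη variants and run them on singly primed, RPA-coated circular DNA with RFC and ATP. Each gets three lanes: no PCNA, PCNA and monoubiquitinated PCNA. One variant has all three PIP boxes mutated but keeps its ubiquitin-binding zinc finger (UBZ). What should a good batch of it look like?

Loading a clamp changes the DNA substrate, so a polymerase that cannot bind PCNA still feels its presence. The loaded clamp apparently makes the primer end harder to reach, and Polη uses its internal boxes, PIP1 and PIP3, to overcome this. Your variant should therefore extend less with either clamp than with none. Its UBZ gives stimulation only when at least one PIP box remains, so criteria such as "unchanged" or "partly rescued" would fail good batches.

Measure the fraction of primers extended beyond a fixed length, and divide each clamp lane by the same protein's no-PCNA lane. Pass a batch when three things hold. Its no-PCNA activity matches a reference preparation, both of its ratios are below one, and wild type gives ratios above one with the same reagents.

Keep the basal signal strong enough to show a drop. Equal lanes call for checking clamp loading and signal saturation, while stimulation suggests a mix-up or contaminating polymerase. The evidence is limited and qualitative, so set numerical cutoffs from your own replicate verified batches.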